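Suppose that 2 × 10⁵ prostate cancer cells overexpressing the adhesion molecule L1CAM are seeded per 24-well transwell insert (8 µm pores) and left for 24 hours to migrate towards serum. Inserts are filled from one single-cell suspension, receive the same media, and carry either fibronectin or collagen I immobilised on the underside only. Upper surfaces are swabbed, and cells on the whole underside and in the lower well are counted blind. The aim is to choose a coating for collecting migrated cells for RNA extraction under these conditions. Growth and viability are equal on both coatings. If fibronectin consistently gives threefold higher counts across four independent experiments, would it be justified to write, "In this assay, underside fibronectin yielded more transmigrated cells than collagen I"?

My first thought is that fibronectin might just hold on to cells better. The usual underside count works only if cells stay attached after crossing, and if they dropped off collagen, it would look as though fewer had crossed. But you're counting the lower well too, so those cells are included. And you count the whole underside blind, so patchy coverage or choice of fields won't explain it.

Could the cells multiply or survive better after arriving? Twenty-four hours is long enough to wonder, but growth and viability are equal on both coatings, so that's dealt with.

Then there's the density. An insert that size has about a third of a square centimetre, which gives around 600,000 cells per square centimetre. That's crowded, and L1CAM could make them clump even though they start as single cells. Still, both sets of inserts get the same suspension and media on an uncoated upper face. Crowding might affect the yield, or even the ratio, but it's part of the conditions you actually want to collect under.

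What about cells left behind by the swab? The upper surfaces are the same, so I'd expect leftovers to add similar background to both. Uneven swabbing could spoil one insert, but it wouldn't plausibly favour fibronectin threefold in four independent experiments.

Now, cells can reach through the pores and feel the coating, so fibronectin could be giving them a directional cue, better grip to pull through, or a signal that helps them respond to serum. You can't tell those apart, and you can't say L1CAM is responsible. The two proteins may not even coat at the same density. But does the sentence need any of that? It says only that this coating yielded more transmigrated cells in this assay, and each of those explanations would leave it true.

As for the RNA, the coating may influence expression, which would matter when interpreting a migration signature. That applies to either coating, though, and the choice here is about which supplies more migrated cells. You'd be measuring that directly.

So yes, with that result I'd write the sentence exactly as it stands and go ahead with fibronectin for the collection.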